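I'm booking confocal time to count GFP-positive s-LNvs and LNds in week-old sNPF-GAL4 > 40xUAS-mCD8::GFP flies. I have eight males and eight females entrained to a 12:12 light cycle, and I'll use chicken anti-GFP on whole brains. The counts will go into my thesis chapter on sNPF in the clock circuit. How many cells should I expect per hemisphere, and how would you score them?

Clock neurons that contain sNPF seldom show detectable sNPF-GAL4 labeling, even with your reporter and antibody. Expect roughly none in females and fewer than 0.5 of each class per male hemisphere. The peptide map's four and two would overshoot about tenfold or more.

Treat these flies as a pilot, since the estimate comes from sparse data on one line. Dissect near ZT20, find the cells using Timeless and PDF, and then score GFP separately by sex. Use the mushroom bodies as your staining control. If you need consistent labeling, test another driver.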